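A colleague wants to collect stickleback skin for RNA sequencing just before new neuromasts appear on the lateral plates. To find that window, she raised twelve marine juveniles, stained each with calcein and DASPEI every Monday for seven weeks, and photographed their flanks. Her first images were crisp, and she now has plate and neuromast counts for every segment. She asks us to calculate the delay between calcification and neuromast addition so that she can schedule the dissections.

Set the dissection window from fresh fish that each receive DASPEI only once. Her plate histories remain usable, since calcein can be repeated weekly. Repeated DASPEI, however, reportedly labels neuromasts unreliably, and crisp first images cannot vouch for later ones. Overlooked neuromasts would stretch the apparent delay, so she could collect skin after the event she wants to capture.

She should take about four unstained siblings weekly, from hatching to full plating. Each gets 0.2% calcein for 10 minutes and two washes, then 0.025% DASPEI for 15 minutes a day or two later. After rinsing and imaging, it leaves the study. She can then order the fish by plate count, find where neuromasts first appear off the midline in her target segments, and dissect just before that stage. A cohort followed with calcein alone will tell her when it is approaching.

The warning is unquantified, and laboratories differ in their experience. Before reusing her old neuromast counts, she should check each week's against those of newly stained siblings with equal plate counts.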